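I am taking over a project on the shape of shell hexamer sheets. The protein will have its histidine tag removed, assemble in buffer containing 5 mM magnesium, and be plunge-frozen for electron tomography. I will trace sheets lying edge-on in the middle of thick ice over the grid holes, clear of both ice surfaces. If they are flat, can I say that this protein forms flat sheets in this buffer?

Tomography's missing wedge blurs sheets lying parallel to the grid, but my edge-on views should show their profiles.

Flatness in a weak assembly makes me ask whether something is pressing it into shape. Untagged hexamers with magnesium can look flat in AFM despite being able to curve, probably because they adhere to the mica. That explanation requires contact with a surface. My sheets will assemble in solution and be frozen away from both the support film and the air, so they have nothing to conform to.

I can take the ordinary reading. I'll prepare the protein as planned, trace the profiles, and, if they are straight, report flat sheets under these solution conditions.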